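A chromatin biologist would naturally assume that finding the protein MPP8 on DNA means finding HUSH, the silencing complex it belongs to. But MPP8 has other partners, and its signal can rise where HUSH is being lost.

A cytometrist likewise treats CD45 as proof of a white blood cell. Yet some circulating tumour cells carry it, probably acquired from white cell vesicles, and are wrongly thrown out. Both markers cover more than their accepted meaning.

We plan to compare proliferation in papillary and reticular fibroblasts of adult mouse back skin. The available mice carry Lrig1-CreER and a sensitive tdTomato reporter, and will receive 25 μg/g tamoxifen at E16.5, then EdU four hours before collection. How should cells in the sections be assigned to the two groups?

Dividing by colour would rest identity on one marker, merging everything that shares it.

| Marker | Taken to mean | Also includes |
|---|---|---|
| MPP8 | HUSH | Other complexes |
| CD45 | White cell | Some tumour cells |
| Lrig1 trace | Upper dermis | Deeper fibroblasts |

The papillary group would swell, and inherit other cells' division rates.

Sparse induction marks mainly arrector pili and dermal papilla. Efficient induction, likely here, also marks abundant sheath cells, reticular fibroblasts and occasional Sca1+ cells in the adipocyte layer, for unresolved reasons.

Measure efficiency in a pilot litter, and match hair cycle stage. Assign PDGFRα+ cells by anatomical position, with the sheath as its own category, then score EdU and tdTomato within each compartment of each mouse.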